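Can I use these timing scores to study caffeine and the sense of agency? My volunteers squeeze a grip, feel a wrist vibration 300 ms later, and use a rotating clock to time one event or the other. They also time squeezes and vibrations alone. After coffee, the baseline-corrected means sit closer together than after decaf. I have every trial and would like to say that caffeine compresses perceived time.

**Best answer:** First check whether coffee changes how often people report the wrong event. Such slips move each mean inward by roughly their rate times the delay, so an extra 3% would give you 9 ms per event with perception unchanged.

For each person and session, time all reports from the squeeze and leave them untrimmed. Fix normal densities fA and fO from the baseline means and variances (vA, vO), adding 300 ms to the vibration mean. Then compare three accounts by maximum likelihood:

- The null uses those densities unchanged.
- False reporting uses (1 − p)fA + p·fO for squeezes and the reverse for vibrations, sharing p.
- Causal inference fits a prior c. Simulate 100,000 baseline pairs (A, O). Working in milliseconds, set D = O − A, V = vA + vO + 10², and q = cL/[cL + (1 − c)/250], where L is the Normal(0, V) density at D. Reports become A + D·vA/V and O − D·vO/V with probability q or, in a second variant, move fraction q of that way.

Treat AIC differences below about 2.5 as ties. Report p, and plan to show the caffeine effect with and without people favoring false reports.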